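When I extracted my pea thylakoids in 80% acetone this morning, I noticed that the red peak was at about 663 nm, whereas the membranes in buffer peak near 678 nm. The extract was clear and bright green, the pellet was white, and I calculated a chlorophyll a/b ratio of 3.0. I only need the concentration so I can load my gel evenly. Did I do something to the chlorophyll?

No, your chlorophyll is fine. In the membrane, chlorophyll a is bound to proteins, and interactions with those proteins and neighbouring pigments shift its peak to about 678 nm. Acetone releases it, and 663 nm is exactly where it should then absorb. The white pellet shows that extraction was complete, and an a/b ratio of 3.0 is normal for pea. Substantial conversion to pheophytin would have turned the extract olive or brownish.

You can use this morning's readings to load your gel:

1. Subtract the absorbance at 750 nm from both readings, if you recorded it. With a clear extract, the correction will be tiny.

2. Calculate total chlorophyll in µg/mL as 17.76 × A646.6 + 7.34 × A663.6, which is Porra's equation for 80% acetone in a 1 cm cuvette. If you read at 645 and 663 nm, use Arnon's version, 20.2 × A645 + 8.02 × A663. It runs somewhat high, but is fine for even loading if you use it throughout.

3. Multiply by your dilution factor. For example, 10 µL of thylakoids in a final 1 mL is a 100-fold dilution, so 10 µg/mL in the cuvette means 1 mg/mL in the stock.

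4. Bring all the samples to the same concentration, such as 0.5 mg/mL, before adding sample buffer. For a mini gel, 2 to 5 µg of chlorophyll per lane usually suits Coomassie staining, and 0.5 to 2 µg suits most immunoblots.

Thylakoids settle quickly, so mix the stock just before each withdrawal. Duplicate extracts with red peak readings between about 0.2 and 0.8 should agree within roughly 5%, and will catch any pipetting error.

If this is SDS-PAGE, avoid boiling the samples, because the hydrophobic photosystem proteins aggregate. About 30 minutes at 37 °C in sample buffer usually works well, followed by a brief spin before loading.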